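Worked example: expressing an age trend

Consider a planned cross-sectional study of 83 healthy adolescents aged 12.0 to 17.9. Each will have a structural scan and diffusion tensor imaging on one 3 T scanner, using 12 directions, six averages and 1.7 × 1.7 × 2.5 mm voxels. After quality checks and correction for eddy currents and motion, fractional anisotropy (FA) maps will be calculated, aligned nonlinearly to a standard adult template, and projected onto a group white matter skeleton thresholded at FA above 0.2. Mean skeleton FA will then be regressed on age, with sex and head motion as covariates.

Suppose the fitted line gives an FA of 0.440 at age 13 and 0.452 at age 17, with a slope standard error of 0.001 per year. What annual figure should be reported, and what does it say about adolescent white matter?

The obvious reading is that FA rises by (0.452 − 0.440) / 4 = 0.003 per year, or about 0.7% of the age-13 value. With a standard error of 0.001 and 79 residual degrees of freedom, the 95% confidence interval is about 0.001 to 0.005 per year (t = 3, P ≈ 0.004).

Could the adult template have produced this trend? If younger brains fitted it substantially worse, their skeleton values might be drawn from tract edges, where FA is lower, and improving alignment would look like maturation. That would require a marked change in gross anatomy across the sample. By age 12, however, the brain is essentially adult in size, and its folding pattern and major tracts are long established. Differences in shape between individuals are much larger than the average difference between 12 and 17. Nonlinear registration handles variation on this scale, and skeleton projection absorbs small residual offsets by searching for the local FA maximum at each tract's centre. Remaining local errors carry little weight in a mean over the whole skeleton. Template fit would matter in infants, but it is not a plausible source of this slope. Head motion, which can also vary with age, has been both corrected and included in the model.

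The figure compares different people at different ages, so it estimates an average age trend and does not measure any one adolescent's rate of change. FA also reflects myelination, axon packing and fibre coherence together.

The straightforward reading holds. Report that mean skeleton FA is higher by 0.003 per year of age (95% CI 0.001 to 0.005), adjusted for sex and motion, consistent with white matter continuing to mature through adolescence.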